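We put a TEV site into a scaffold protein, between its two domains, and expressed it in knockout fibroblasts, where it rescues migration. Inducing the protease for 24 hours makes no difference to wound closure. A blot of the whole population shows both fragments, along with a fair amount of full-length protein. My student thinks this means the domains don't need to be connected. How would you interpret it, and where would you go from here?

The result doesn't yet show that the connection is dispensable. There are three likelier explanations to exclude.

1. The remaining full-length protein may be enough, especially if the rescue is overexpressed. Compare it with endogenous levels in parental cells, then sort for lower scaffold and higher protease expression.
2. Some cells may escape cleavage and lead wound closure. Stain for the protease at the wound edge, and use clones if it is patchy.
3. The fragments may stay together, directly or through a partner, which a denaturing blot would hide. Test this by co-immunoprecipitation after cleavage.

The most informative next experiment is to express the domains as separate proteins in the knockout, singly and together, at roughly endogenous levels. Use separate constructs, since 2A peptides leave some fused product. Rescue by both would support your student, provided they don't reassociate, while rescue by one would make the other dispensable in this assay. Failure is harder to interpret unless both are stable and correctly localised.

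When you repeat the cleavage experiment, induce a day or two before wounding and blot at the start and end, since cells may do much of their migrating before cleavage builds up. Include the unrescued knockout and a catalytically dead protease, and track single cells so that proliferation can't mask a defect. If full-length protein persists despite plenty of protease, a neighbouring domain may be shielding the site. Try ENLYFQG followed by a charged spacer of about ten residues, and check that this version still rescues.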